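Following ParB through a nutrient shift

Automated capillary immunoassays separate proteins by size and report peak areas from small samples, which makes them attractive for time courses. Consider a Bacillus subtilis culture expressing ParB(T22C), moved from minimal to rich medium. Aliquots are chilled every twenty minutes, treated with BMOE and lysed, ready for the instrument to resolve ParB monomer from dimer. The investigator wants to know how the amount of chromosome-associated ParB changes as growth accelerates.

Choose the assay before running these samples, because a better detector cannot turn gate closure into a measure of binding. Loading requires the N-gate to close, but with normal CTP hydrolysis much of the localized ParB apparently has an open gate. The T22C dimer is therefore barely detectable even with every parS site present, and a flat time course could conceal large changes. Blocking hydrolysis with E78Q produces a strong peak, but that protein closes largely without parS and spreads abnormally.

Repeat the shift with hydrolysis-proficient ParB and proceed as follows.

1. Fix aliquots with formaldehyde and immunoprecipitate with anti-ParB serum, since tags can reduce enrichment.
2. Measure recovery relative to input by qPCR at each parS site, its flanks and a distant locus. Treat a parS-free strain identically to establish the baseline.
3. For totals, integrate background-subtracted ChIP-seq signal across entire enriched regions, ideally with a spike-in. Peak height alone confounds amount with spreading.
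4. Report relative occupancy, and check the trend by imaging the fraction of fluorescent ParB in foci.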